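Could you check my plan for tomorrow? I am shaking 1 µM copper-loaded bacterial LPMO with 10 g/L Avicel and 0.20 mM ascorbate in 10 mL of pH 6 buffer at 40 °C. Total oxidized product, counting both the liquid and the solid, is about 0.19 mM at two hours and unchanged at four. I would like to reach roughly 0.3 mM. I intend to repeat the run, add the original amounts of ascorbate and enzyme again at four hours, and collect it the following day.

Your plan is reasonable. Replenishing ascorbate can backfire when an LPMO has died with plenty of reductant left, as may happen when 1 mM ascorbate has yielded only a few hundred micromolar product. Fresh enzyme alone can restart such a mixture. You, however, began with 0.20 mM ascorbate and obtained 0.19 mM product. Each cleavage takes about one ascorbate, so your ratio of 0.95 accounts for essentially the whole supply. More product requires more reductant.

1. Set up the reaction as before, and take well-mixed samples at two and four hours. These give you the baseline for this batch.
2. Prepare 20 mM ascorbate shortly before the addition, because its solutions oxidize on standing. Use clean, metal-free water.
3. At four hours, add 10 µL of that stock per milliliter of remaining suspension. This supplies another 0.20 mM.
4. Add 1 µM fresh LPMO as planned, from a copper-loaded stock with excess copper removed. The first dose may still be active, but the second covers any activity lost.
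5. Continue shaking at 40 °C for about 20 hours. Leave an air space and keep the cellulose suspended.
6. Measure total product by your existing procedure. For the soluble share, filter, digest with endoglucanase, and quantify the oxidized dimers and trimers chromatographically. Include the solid again so that the values are comparable.
7. Correct for the added volume and subtract the four-hour value to obtain the gain.

The new ascorbate can support at most about another 0.2 mM product, putting your ceiling near 0.4 mM. Side reactions may leave you below that, but your target is within the available supply. Reaching it takes a little over half of the second dose being used productively, so go ahead with the run.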